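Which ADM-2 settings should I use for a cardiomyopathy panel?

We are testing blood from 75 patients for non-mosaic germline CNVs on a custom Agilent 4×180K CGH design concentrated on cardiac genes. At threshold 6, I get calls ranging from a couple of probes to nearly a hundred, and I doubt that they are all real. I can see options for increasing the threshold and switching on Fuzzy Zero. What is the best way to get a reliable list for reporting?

An ADM-2 score is approximately |mean log2 ratio| × √(number of probes) / noise, and many real CNVs cover just two to five probes, even on dense arrays. They often scrape past 6, while a long stretch of slightly displaced baseline sails past 8. Moving to 8 can therefore lose around half of your true calls for little improvement in precision. Fuzzy Zero sacrifices real calls too.

What separates the two better is how far individual probes move. I would work as follows.

1. Check the derivative log ratio spread. You want no more than 0.2, and should redo arrays at 0.3 or above.
2. Stay at threshold 6. Turn centralization and GC correction on, and leave Fuzzy Zero off.
3. Set the minimum to two probes, with the absolute mean log2 ratio greater than 0.3.
4. Apply the key filter by exporting the probe values and counting those at or above +0.5 in each gain, or at or below −0.8 in each loss. At least one third must qualify, and at least two if the call has three probes. True single-copy changes lie near +0.58 and −1, where shallow artifacts seldom go.
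5. Go through every patient's plot, including targets with no call, since your eye can catch variants the algorithm skipped. Label candidates likely, possible or unlikely relative to flanking probes and background scatter, and get a second reader's opinion.
6. Verify anything reportable by qPCR or another independent assay. Even persuasive calls can be false, particularly near centromeres.
7. Hybridize some samples twice to gauge misses, as one run may overlook a fifth to a half of calls.

The filter lacks independent validation, so before locking it in, compare how many of your confirmed and refuted calls survive each setting. Include small variants, because big controls pass regardless. Ease the probe cutoffs if your true variants have compressed ratios, and do not carry these amplitude filters over to mosaic or tumour samples, where genuine changes are shallow.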